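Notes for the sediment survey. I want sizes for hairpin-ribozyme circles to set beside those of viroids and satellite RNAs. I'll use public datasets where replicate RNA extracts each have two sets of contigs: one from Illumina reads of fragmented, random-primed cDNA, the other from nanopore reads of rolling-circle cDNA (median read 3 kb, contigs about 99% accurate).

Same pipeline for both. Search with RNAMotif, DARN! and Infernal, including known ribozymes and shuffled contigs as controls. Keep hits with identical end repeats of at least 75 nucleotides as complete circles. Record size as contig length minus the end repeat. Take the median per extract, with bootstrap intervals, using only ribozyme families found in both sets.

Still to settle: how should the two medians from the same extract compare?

The same circle reaches the pipeline in two different forms. Fragmentation and random priming give short reads that a graph assembler normally collapses into one turn plus an exact end overlap, so subtracting that overlap gives the monomer length. Sequence variants could occasionally be joined in tandem, but most are collapsed or assembled separately, and mistakes would have to affect a large share of the circles to move the median much.

In rolling-circle cDNA, the copies are physically joined before sequencing. A 3 kb read from a 300-nucleotide circle holds about ten turns. Unless the reads were split into units first, long-read assembly will tend to preserve that array.

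Subtraction could rescue a perfect array, because its longest end repeat spans everything except one unit. At 99% accuracy, however, two copies differ at roughly 2% of positions if errors are independent. An overlap of 75 nucleotides is then identical about 22% of the time, one of 200 about 2%, and one of several kilobases essentially never. Many nanopore contigs are therefore discarded, and those that pass do so through a short match between their first and last copies. Removing it leaves all the internal copies in the recorded size.

Restricting the comparison to shared families limits differences in which RNAs are sampled, but does nothing about copy number. The search controls test only ribozyme recognition, and the bootstrap will simply put an interval around the inflated value.

The nanopore median should be several times the Illumina median, plausibly kilobases against hundreds of nucleotides, with individual sizes near integer multiples of the true length. Before comparing with viroids and satellites, find each contig's repeat period by mismatch-tolerant self-alignment or the spacing of equivalent same-strand ribozymes, and collapse it to one unit. Matched circles should then agree closely. Until then, use the Illumina sizes.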